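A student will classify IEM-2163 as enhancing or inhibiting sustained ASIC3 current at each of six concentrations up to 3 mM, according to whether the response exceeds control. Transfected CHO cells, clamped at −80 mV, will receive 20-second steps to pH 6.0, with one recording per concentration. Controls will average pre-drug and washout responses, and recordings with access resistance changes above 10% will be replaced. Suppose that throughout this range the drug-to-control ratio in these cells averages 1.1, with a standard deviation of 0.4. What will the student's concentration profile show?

The average enhancement of 0.1 is only a quarter of the standard deviation. Assuming roughly normal scatter, each recording has about a 60% chance of exceeding control and a 40% chance of falling below it. Averaging controls and checking access resistance do not remove this remaining scatter.

All six recordings will read as enhancing only about 5% of the time (0.6⁶). The 3 mM point has a 40% chance of appearing inhibitory, which could be mistaken for a high-dose reversal. Resolving the true effect would take roughly 125 recordings, pooled across concentrations.

The profile will most likely show about four enhancing and two inhibiting concentrations in random order, although the true effect is a uniform 10% enhancement.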